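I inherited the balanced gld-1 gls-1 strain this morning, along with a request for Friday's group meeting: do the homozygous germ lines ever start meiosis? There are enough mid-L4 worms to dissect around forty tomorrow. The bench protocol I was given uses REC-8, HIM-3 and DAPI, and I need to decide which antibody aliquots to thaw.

I need a marker that still reports entry in this strain. HIM-3 is undetectable in gld-1 gls-1 even when meiosis starts, so that protocol could have me announcing a false block. Losing RNA regulators can erase a signal while the transition goes ahead.

I'll thaw anti-phospho-SUN-1 and anti-REC-8, and counterstain with DAPI. Working inward from the distal tip, I'll find where nucleoplasmic REC-8 fades sharply and crescents appear. If nuclei beyond there have phospho-SUN-1 rims, I'll count entry. A lone stained nucleus won't do, since it could be mitotic.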